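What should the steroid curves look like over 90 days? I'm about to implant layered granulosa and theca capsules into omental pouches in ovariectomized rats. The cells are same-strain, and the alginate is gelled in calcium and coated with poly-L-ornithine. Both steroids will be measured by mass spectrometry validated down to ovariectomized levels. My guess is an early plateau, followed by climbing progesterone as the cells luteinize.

Best answer: People usually warn about unreliable assays at low rat estradiol concentrations, but your validated method covers that.

Your forecast lets the cells evolve while treating their container as fixed. Over months in an animal, the container may change too, so predictions from cell biology alone can pick the wrong output to watch.

With your gel, progesterone may never climb. It can stay level while estradiol slides from about day 40-60 onward, remaining above untreated values. Why progesterone is spared is unknown. If you wait for it to rise, you could call a fading implant stable, especially as FSH and LH can stay down and explants can be intact, viable and barely fibrotic.

Other labs keep estradiol up using calcium in uncoated subcutaneous beads, and the discrepancy is unresolved. So draw your own curve, sampling weekly right through day 90 against empty-capsule controls. If estradiol is the only thing that moves, investigate the alginate before luteinization. Calcification is a candidate, so compare early and late explants by von Kossa staining. If you can afford another arm, make it identical except for strontium crosslinking, which has some early support for preventing both visible deposits and the decline.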